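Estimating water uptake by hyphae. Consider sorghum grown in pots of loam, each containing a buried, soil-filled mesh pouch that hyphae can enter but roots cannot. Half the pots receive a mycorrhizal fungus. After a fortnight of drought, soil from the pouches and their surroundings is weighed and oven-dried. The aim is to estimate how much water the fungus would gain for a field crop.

Subtracting one treatment from the other is customary, but can exaggerate the gain. In drying loam, even snugly packed mesh can behave like a partial air gap, which hyphae apparently bridge. Fields have no such gap.

Dry fungus-free cores with and without mesh, with tensiometers on either side of the midplane. Use these readings and the retention curve to predict pouch moisture from surrounding moisture in both cases. Confirm that controls fit the mesh baseline, then credit the fungus only with drying beyond the mesh-free baseline. Evidence is limited, so test each soil.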